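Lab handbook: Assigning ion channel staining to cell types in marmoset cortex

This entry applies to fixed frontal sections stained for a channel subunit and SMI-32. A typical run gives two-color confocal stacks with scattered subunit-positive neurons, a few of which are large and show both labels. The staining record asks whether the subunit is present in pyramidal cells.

1. Record these cells as "type undetermined," avoiding even "putatively pyramidal." Limited macaque evidence suggests that SMI-32 also marks large multipolar interneurons, which could explain the entire overlap.
2. Trace dendrites to their somata, because size cannot distinguish the types. Require a pyramidal body and a dominant dendrite pointing toward the pia.
3. Costain the same area for the subunit and neurogranin, because genuine pyramidal expression should recur. Keep the subunit staining unchanged, since weaker signal hides overlap.
4. Enter "pyramidal" if both checks support it, "probably interneurons" for multipolar cells without neurogranin overlap, and otherwise "unresolved."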